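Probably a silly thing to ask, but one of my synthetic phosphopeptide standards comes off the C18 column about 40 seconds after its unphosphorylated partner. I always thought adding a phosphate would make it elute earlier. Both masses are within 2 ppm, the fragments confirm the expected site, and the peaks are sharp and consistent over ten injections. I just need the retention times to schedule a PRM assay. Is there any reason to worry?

No, there is no reason to worry. Phosphopeptides often elute slightly later than their unmodified partners on C18, particularly with formic acid. The phosphate partly offsets the positive charge on basic groups, which can increase retention despite its own polarity. With correct masses, a confirmed site and ten consistent injections, you can go ahead and schedule the assay.

1. Give each peptide its own measured retention time, using the column, gradient and mobile phases you will use for the samples.

2. Run the standards once in a representative sample matrix, unscheduled or with wide windows, because matrix and loading can shift retention. If you will enrich for phosphopeptides, use enriched material for the phosphorylated standard.

3. Start with windows of about 2 minutes on either side of each peak, and narrow them to about 1 minute on either side if retention holds steady.

4. Check the cycle time where the windows overlap, as these two will. Aim for roughly 8 to 10 points across each peak, and shorten the maximum injection time or tighten the windows if you fall short.

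Inject the standards at the start of each batch and after any column change, so that you can recenter the windows before drift clips a peak. If your standards are heavy labeled, remember to list the light precursors in the same windows.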